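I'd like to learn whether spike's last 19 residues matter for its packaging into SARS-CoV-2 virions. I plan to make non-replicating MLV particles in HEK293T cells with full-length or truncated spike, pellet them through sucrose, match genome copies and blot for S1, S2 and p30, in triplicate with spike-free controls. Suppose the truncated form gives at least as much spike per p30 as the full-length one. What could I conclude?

Let's follow spike to where each particle forms. SARS-CoV-2 buds into the ER–Golgi intermediate compartment, where M protein helps retain and recruit spike. The last 19 residues include a COPI-binding retrieval signal that helps return spike to that region. MLV buds mainly at the plasma membrane, has no coronavirus M, and picks up spike largely according to what is available there and fits over Gag.

Now we set the competing routes side by side. A membrane protein passes through the Golgi in roughly tens of minutes, while we collect particles for a day or two. Spike's retrieval signal is leaky, so both forms have time to reach the surface, but removing it favours surface delivery. A shorter tail may also fit more easily into an MLV bud. Both effects favour the truncated form, plausibly severalfold, and overexpression could narrow that gap by saturating retrieval.

Could this mismatch be large enough to change our reading? Suppose, for illustration, that the deletion cut packaging into real virions tenfold by losing spike from the assembly site. We could still see equal or greater spike on MLV, because that same escape delivers it to where MLV buds. Matching genomes and p30 cannot correct for this.

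We could conclude that the last 19 residues are unnecessary for incorporation into MLV particles under these conditions. We could not conclude that they are dispensable for SARS-CoV-2 packaging. For that, we should compare the two spikes in non-infectious virus-like particles made with M, E and N, keeping spike expression modest and measuring particle spike relative to M and to cellular spike.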